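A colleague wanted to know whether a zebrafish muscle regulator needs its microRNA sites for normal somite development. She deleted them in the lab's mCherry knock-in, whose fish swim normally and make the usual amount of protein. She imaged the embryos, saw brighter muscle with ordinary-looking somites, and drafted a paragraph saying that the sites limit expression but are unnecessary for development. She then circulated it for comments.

The expression claim is reasonable, but the developmental claim needs untagged fish. All the surplus protein in her embryos carries mCherry. If that tag modestly lowers activity, the parent could swim and blot normally while the mutant stays below the threshold for somite defects. Evidence for this effect is limited to one tagged nematode protein, so it is a possibility for her to test.

She should generate the same deletion directly in wild-type fish, as outcrossing will not realistically separate such close changes. She should then raise both mutants and both parental lines together and grade somite defects, resting her conclusion on the untagged comparison.

Her existing fish still supply the expression result, which is the ratio of mutant to parental mCherry after background subtraction in stage-matched muscle. RT-qPCR should confirm a comparable transcript change in each background. Stronger defects without mCherry would then point to the tag.

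If untagged mutants also look normal, she should combine the deletion with loss of a parallel repressor, and compare against that loss alone, before writing "unnecessary".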